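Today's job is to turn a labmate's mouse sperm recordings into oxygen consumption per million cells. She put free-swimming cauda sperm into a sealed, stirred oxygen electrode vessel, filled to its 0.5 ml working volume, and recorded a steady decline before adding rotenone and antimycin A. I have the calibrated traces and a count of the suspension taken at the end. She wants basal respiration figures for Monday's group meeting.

Which cells contributed to this signal? In a Seahorse XFp, I would count only the swimmers inside the temporary 2 µl chamber, since the rest of the well goes unmeasured. Her sealed, stirred vessel is itself the measuring chamber, so every sperm contributes and the ordinary calculation is right. I will subtract the inhibited rate of oxygen decline from the basal one, multiply by 0.5 ml and divide by the millions of sperm in that whole volume. No further volume correction is needed.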